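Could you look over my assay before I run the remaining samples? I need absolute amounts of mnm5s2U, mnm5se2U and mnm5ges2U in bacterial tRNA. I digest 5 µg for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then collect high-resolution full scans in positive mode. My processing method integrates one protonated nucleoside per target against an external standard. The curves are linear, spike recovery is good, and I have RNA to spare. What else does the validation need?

It needs to account for material that leaves the RNA in other forms. Extensive digestion with your enzymes can release part of each target as an unidentified product 154 Da heavier. It apparently arises during cleavage of a resistant dinucleotide with the neighboring uridine, so nearly eliminating that dinucleotide does not prove full recovery. Your spikes bypass cleavage and cannot test this.

1. Expand your list to these [M+H]+ values, subtracting 2.015 if you switch to negative mode.

| Target | Nucleoside | +154 product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

2. Inspect every retention time, as the forms may separate. Only the nominal 154 Da shift is known, so begin with a ±0.2 window and narrow it once you have measured the mass.

3. Accept a peak only if its isotopes fit, it gives fragments of the modified base, and it is missing from a blank containing just the enzymes.

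4. Calculate each total as A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is peak area and R is area per mole. Your standards supply only R(free). Using it for all three makes the result semiquantitative.

5. Digest aliquots with several enzyme doses and incubation times. The total should stay level as the proportions change. If possible, also digest a known quantity of an oligonucleotide carrying the modification, which tests recovery through cleavage.

6. Keep your present calibration if the additional forms prove negligible. If they are substantial and you cannot calibrate them, validate a different digestion, give the free nucleoside as a lower bound, or claim detection only.

Do not apply a fixed correction. The product is known only from one laboratory's qualitative, negative-mode observations, and its structure, mechanism of formation and abundance remain unsettled.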